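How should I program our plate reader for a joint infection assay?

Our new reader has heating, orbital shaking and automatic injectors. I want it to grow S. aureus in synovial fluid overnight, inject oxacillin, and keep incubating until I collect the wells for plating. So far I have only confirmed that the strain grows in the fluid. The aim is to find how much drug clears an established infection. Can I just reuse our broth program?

Set the injection delay by aggregate size. In synovial fluid the cells gather into growing clusters, so an overnight delay will probably test only visible clumps. An optical density trigger won't help, because clumping makes that signal unreliable. Real joint fluid can contain either microscopic aggregates or visible clumps, and oxacillin may perform differently against them.

As a starting point, 10^5 CFU/ml at 37°C and 200 rpm gives 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Reports are mixed, with clumping in 1–2 hours in some setups, so check your own reader.

Run a drug-free plate with your strain and fluid lot. Inspect whole wells hourly, and image SYTO 9-stained samples by confocal before, at and after 6 hours. Then program two delays: one when most cells are in 5–30 µm aggregates with nothing visible, and one when clumps show.

At each, inject an equal volume of double-strength drug in synovial fluid, and disperse and count spare wells for a baseline. Give both groups 24 hours of exposure, disperse before plating, and report them separately.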